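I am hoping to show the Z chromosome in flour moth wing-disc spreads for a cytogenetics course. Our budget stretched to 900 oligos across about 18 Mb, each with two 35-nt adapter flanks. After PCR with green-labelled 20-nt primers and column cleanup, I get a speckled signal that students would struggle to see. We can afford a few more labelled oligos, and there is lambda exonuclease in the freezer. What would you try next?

Spend the money on four secondary oligos and leave the enzyme frozen. At 0.05 oligo/kb, you need more dye on each bound molecule, and making single strands is unlikely to improve on a fully detected PCR product.

First, take each adapter without the two bases closest to the moth sequence. Have these two 33-mers and their two reverse complements made with your green fluorophore at both termini. Do not drop the complements for fear that they will stick together. Some pairing can occur, but both strands of your probe reach the chromosome, and each needs its own two secondaries. Full occupancy means five dyes per strand, compared with an average of three from half the set and one at present.

Next, combine all four at 10 µM. Bring roughly 1 µL of this and 1 µL of probe to 18–20 µL with formamide, SSC and dextran sulfate mix. Heat-denature them together, apply to denatured spreads, and wash normally after a night at 37°C.

Support for this approach comes from limited plant material, so rehearse with zero, two and four secondaries without changing exposure. The thinly covered regions should brighten progressively, although repeats without oligos will remain unpainted.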